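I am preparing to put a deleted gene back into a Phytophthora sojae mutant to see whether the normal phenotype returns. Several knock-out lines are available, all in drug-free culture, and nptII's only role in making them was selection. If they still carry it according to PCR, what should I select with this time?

Use G418 and fresh nptII, provided the recipient has lost both resistance and transcript. Genomic PCR reveals neither loss.

Screen your lines on 50 μg/ml G418, discarding even marginal growers, which flood the selection with false positives. Among the remainder, find one negative for nptII by RT-PCR.

The approach works in strain P7063's Avr1b-1 knock-out, though how widely it extends remains open. Therefore include a G418 plate of the same protoplasts treated without plasmid. If only the plasmid plates yield colonies, pick those and verify the restored gene.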